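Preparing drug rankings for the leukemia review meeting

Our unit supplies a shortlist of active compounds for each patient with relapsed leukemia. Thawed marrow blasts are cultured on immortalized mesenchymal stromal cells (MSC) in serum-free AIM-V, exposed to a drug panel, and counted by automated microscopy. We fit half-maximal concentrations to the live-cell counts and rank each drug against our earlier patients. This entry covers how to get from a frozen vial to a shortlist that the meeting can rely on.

Most people would thaw the blasts into fresh AIM-V, plate them, and rank the fitted values. However, blasts in fresh medium can detach healthy stroma, forming mixed clumps that software cannot segment. The ranking then reflects counting errors. Use stroma-conditioned medium for every patient, since even aliquots of one sample can behave differently.

1. Seed separate MSC dishes in growth medium about six days before thawing, so that they have time to grow.
2. Three days before thawing, at about 70% confluence, rinse with PBS to remove serum and switch to AIM-V. These dishes supply the conditioned medium.
3. One day before thawing, seed 900 washed MSC in 4 µL of fresh AIM-V per well of a 1536-well plate. This avoids a later medium exchange.
4. On thawing day, collect the medium from the dishes and centrifuge it to remove loose MSC. Immediately suspend the blasts in the undiluted supernatant at 2,500 cells per µL. This is the step that protects the layer, although the mechanism is unknown.
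5. Gently add 2 µL to each well without removing anything. This delivers 5,000 blasts and makes the culture one third conditioned medium.
6. After 24 hours, inspect for holes and clumps, then add drugs in minimal volume. Look at coculture wells, because stroma-only wells stay intact even on failing plates.
7. Image 72 hours later, inspect again, and check vehicle wells for low MSC counts and scattered replicates. Repeat strongly detached screens, because some failures still occur.
8. Fit and rank only sound screens. Check the reference patients' images too, since their errors would shift every ranking.

Evidence for the size of the benefit is thin and comes from one MSC line. When setting up, run several samples in both media. Where both layers hold, final viability and half-maximal concentrations should agree about as well as independent repeats.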